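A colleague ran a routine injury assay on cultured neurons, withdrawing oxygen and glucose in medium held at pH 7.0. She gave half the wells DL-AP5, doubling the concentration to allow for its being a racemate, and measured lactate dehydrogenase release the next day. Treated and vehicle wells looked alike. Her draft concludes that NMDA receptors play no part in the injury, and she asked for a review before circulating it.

Neuronal death under mild acidosis can reflect both NMDA receptors and the proton-gated channel ASIC1a, and DL-AP5 acts on both. Its D-isomer blocks the receptor, while its L-isomer potentiates the channel, as do glutamate, aspartate, NMDA and AMPA. Benefit and harm could therefore have cancelled. That cancellation has not been shown directly, but for now her draft can say only that DL-AP5 did not protect.

She should repeat the assay with four groups: vehicle, 50 µM D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs together. The finished media should agree within 0.02 pH units. Extra wells with L-AP5 alone would show whether that isomer adds damage.

The inhibitor groups are essential even with the pure isomer. Blockers with no direct action on ASIC1a can still increase extracellular glutamate in deprived cultures, worsening death through that channel, so she should also measure glutamate in the medium. If the combination outperforms psalmotoxin-1 alone while D-AP5 does no better than vehicle, ASIC1a was probably concealing an NMDA receptor contribution.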